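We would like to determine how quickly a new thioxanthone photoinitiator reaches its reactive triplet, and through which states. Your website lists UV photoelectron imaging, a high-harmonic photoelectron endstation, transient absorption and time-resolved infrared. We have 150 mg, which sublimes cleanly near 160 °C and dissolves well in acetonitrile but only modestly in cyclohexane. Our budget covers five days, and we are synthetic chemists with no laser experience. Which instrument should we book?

Book transient absorption. It works in solution, where your initiator operates, and thioxanthone triplets absorb strongly around 600 to 650 nm, so their formation is easy to time.

I'd spend three days on acetonitrile, one on cyclohexane and one on repeats or your co-initiator. Polarity shifts the nπ* and ππ* states, so the comparison helps identify the route. Aim for an absorbance near 0.5 at the excitation wavelength in a 1 to 2 mm cell. About 30 mg should suffice, and modest solubility is probably enough.

Time-resolved infrared is the better use of day five if the state assignments remain ambiguous. The photoelectron instruments would describe your molecule as a vapour, where the kinetics may differ considerably. The UV one could also miss an intermediate triplet that needs more energy to ionise than its probe supplies.

Send us UV-visible spectra in both solvents beforehand, and request staff support for measurements and fitting.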